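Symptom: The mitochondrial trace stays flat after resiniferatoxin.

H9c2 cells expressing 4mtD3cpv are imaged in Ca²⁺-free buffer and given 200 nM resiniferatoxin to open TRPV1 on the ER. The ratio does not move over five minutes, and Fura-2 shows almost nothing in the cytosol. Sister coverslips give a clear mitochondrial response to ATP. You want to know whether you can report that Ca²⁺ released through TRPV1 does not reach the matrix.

The sensor may be missing a real rise. ATP releases a large burst, whereas a leak competes with SERCA and may barely raise matrix Ca²⁺ above its resting 0.1 µM or so. Passing the ATP test therefore does not validate a negative result. Fura-2 can miss the leak too.

1. Change the sensor first. Transfect mito-R-GECO1 48 hours before imaging. Its reported Kd is about 0.14 µM, against about 0.6 µM for 4mtD3cpv, and sensitivity matters more here than having a ratio.
2. Titrate resiniferatoxin up to 10 µM, confirming release with an ER sensor. The EC50 is poorly defined, and you may need the top dose.
3. Image through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer with 1 mM EGTA.
4. Collect a baseline, add agonist, and follow the first several minutes. Do not preincubate to strengthen the effect. By 30 minutes, ER–mitochondria contacts can decrease and matrix Ca²⁺ can fall, suggesting the opposite answer.
5. End with 1 µM ionomycin to show that the probe works and stores remain. Test 100 µM ATP on separate coverslips.
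6. Subtract background and compute (F − F₀)/F₀ per cell, where F₀ is baseline fluorescence. Compare with time-matched vehicle and give the fraction responding.
7. Pretreat other coverslips with 10 µM 5′-iodoresiniferatoxin, which should block most of the release. Run it alone as well, since it can lower the matrix signal. Use TRPV1 knockdown to help exclude off-target effects.
8. Measure matrix pH in parallel, because alkalinization can brighten R-GECO1.

Support for this sensor choice is limited to one cell line and agonist, without a reported pH control, so do not skip step 8. Published Kd values vary, and dynamic range may explain part of the advantage. Keep 4mtD3cpv for resting comparisons and for large transients that could saturate R-GECO1.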